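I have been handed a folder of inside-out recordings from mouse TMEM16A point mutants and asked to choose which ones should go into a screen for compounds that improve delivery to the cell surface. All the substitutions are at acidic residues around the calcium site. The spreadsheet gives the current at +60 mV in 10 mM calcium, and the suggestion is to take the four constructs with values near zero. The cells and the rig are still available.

Before choosing, I need to know what those zeros mean. A channel stuck inside the cell would give one, but so would a surface channel that can no longer sense calcium. With these residues the second explanation is quite plausible, and I could spend the whole screen on the wrong defect.

Strontium tempts me because it is potent on wildtype, but that says little about these mutants, and it shares calcium's dependence on oxygen ligands. I need the activator they have lost least. Cadmium fits, despite being some thousandfold weaker than calcium on wildtype. It can open mutants that 10 mM of either other ion cannot, and I would not have to engineer cysteines.

I will repatch all four, giving calcium first and chelator-free 10 mM CdCl₂ last, with washout and untransfected controls. Any construct that answers only to cadmium reaches the surface and has an activation defect, so it comes off my shortlist. I won't convert its amplitude into surface abundance, because cadmium may not saturate. Those that remain silent need surface labeling before I call them trafficking mutants.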